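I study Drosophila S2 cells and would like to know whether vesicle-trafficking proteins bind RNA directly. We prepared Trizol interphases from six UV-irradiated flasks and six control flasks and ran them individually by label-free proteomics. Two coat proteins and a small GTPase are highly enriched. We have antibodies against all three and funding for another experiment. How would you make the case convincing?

Treat all three as UV-enriched candidates for now. Free protein reaches the interphase in greater amounts when crosslinked complexes are present, so individually extracted controls underestimate background in every replicate. Pooling and gel validation matter most below.

1. Label two populations by SILAC, irradiate one at 254 nm, and combine equal amounts before extraction. Their free protein will then be carried along equally.

2. Precipitate the complexes selectively, since methanol precipitation also recovers free protein. Emulsify the guanidinium-phenol suspension with chloroform and add lithium chloride in isopropanol. Alternate gentle inversion with one-minute rests at least five times, then vortex, pellet, and rinse with 95% methanol. Deplete DNA and repeat. Adjust conditions to retain RNA while minimizing RNase-insensitive protein.

3. Reserve intact material and analyze the rest by mass spectrometry. From irradiated (CL) and control (nCL) intensities, calculate the bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL), and the bound fraction, (CL − nCL)/(CL + nCL). These describe recovered protein and do not give cellular occupancy.

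4. Estimate purity by dividing summed CL − nCL by summed CL + nCL across proteins. Roughly 90% is attainable.

5. Rank by S/N and abundance alongside established binders. Distrust scarce proteins or S/N below 1, even when significant. Require S/N above 3 for comparisons between conditions.

6. Run equal reserved aliquots with and without RNase on SDS-PAGE and immunoblot. Claim binding only if removing RNA strengthens the normal-mass band. Here S/N = (treated − untreated)/untreated. Include unirradiated material, a known fly binder, and β-tubulin as a negative control, and confirm digestion with an RNA stain.

A missing shift does not exclude binding, because excess free protein or poor crosslinking can hide it. Such candidates need an independent in-cell assay. Experience comes mostly from human cultures, so first confirm that your fly controls behave as expected.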